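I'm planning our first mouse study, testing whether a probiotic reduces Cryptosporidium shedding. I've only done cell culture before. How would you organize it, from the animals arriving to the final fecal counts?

I'd use dexamethasone-treated adult C57BL/6 mice, piloting infection in two cages of four first. Arrange ethical approval, containment and gavage training before ordering.

1. On day -14, acclimatize, ear-mark and randomize whole cages to vehicle, probiotic or paromomycin. Start with roughly sixteen per group across four cages, since cagemates aren't independent. Keep them in fours, because single housing can weaken infection, leaving little shedding to reduce.
2. On day -7, collect baseline feces and start daily probiotic (typically a billion CFU) and dexamethasone phosphate (16 mg/L drinking water), continuing throughout.
3. On day 0, gavage about a million fresh C. parvum oocysts. Start paromomycin (2,000 mg/kg daily) on day 3.
4. Weigh mice daily and collect individual pellets every other day until day 14, placing each mouse briefly in a clean beaker.
5. Count blind by qPCR and compare log shedding per gram, accounting for cage.

Handle probiotic cages last, and disinfect with hydrogen peroxide, because oocysts survive bleach.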